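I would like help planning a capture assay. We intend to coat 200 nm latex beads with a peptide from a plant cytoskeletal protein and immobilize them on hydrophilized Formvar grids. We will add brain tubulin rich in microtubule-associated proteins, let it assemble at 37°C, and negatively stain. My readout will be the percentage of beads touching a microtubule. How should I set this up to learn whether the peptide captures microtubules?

Your percentage will mean little without a matching figure for beads that lack the peptide. Microtubules assembling at 37°C adhere to empty hydrophilized Formvar, even after a quick cold block, and ordinary latex beads collect a few on blocked grids. You should therefore expect some contacts even if the peptide does nothing.

1. Adsorb coated beads to one set of grids and peptide-free 200 nm beads to another, at similar density. Treat the sets identically from here on, because your conclusion rests on comparing them.
2. On ice, block with 10% goat serum for 10 minutes, then 5% bovine serum albumin for 3 minutes. Make both in 20 mM Tris-buffered saline, pH 7.5.
3. Rinse with cold tubulin buffer and block in 10% goat serum for another 15 minutes at 37°C. Both serum solutions should contain protease inhibitor cocktail at 1:100. This sequence lowers sticking, although some remains. The warm step is said to be necessary, but whether it outperforms the same time on ice is unknown.
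4. Incubate all grids with a single tubulin mix for 5 minutes at 37°C, then stain them alike.
5. Include a blocked grid that receives only tubulin. It shows how much still sticks to the film and whether the preparation brings its own particles, which can sit on microtubules. Leave any such particles out of your scores.
6. Photograph random fields, without seeking out attractive contacts. For each bead type, divide the number touching a microtubule by the total number counted.

The peptide-free beads give an approximate background, since coating changes the surface, and a narrow lead would not be persuasive. Report evidence of capture if the coated beads touch microtubules clearly more often than the controls do.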